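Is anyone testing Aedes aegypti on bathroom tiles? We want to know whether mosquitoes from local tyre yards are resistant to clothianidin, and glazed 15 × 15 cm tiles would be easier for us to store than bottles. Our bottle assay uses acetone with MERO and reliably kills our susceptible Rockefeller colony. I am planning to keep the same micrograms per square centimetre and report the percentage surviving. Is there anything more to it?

Yes, you need a dose calibrated on the tiles. In Anopheles stephensi, clothianidin with MERO is much less potent on glazed tiles than in bottles, so an area-matched dose can make susceptible mosquitoes look resistant. That is the species in which the gap is established, so assume Aedes aegypti needs its own curve and don't borrow a conversion factor.

1. Set MERO to 2000 ppm before choosing doses. This matters a great deal: in Anopheles stephensi, going from 800 to 2000 ppm shrinks the gap from over a hundredfold to around tenfold.

2. Prepare uncoated, acetone-only and MERO-only control tiles. You need the last because 2000 ppm is above the WHO sublethal range of 200–1500 ppm.

3. Dilute clothianidin in acetone with MERO held constant. Half-log steps from 0.0001 to 10 mg/ml give a suitably wide range. Add your area-matched bottle dose as one more treatment.

4. Spread 1125 µl on each tile and dry for 60 minutes. Multiply mg/ml by 50 to get mg/m², so the series ends at 500 mg/m².

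5. For every treatment, expose three batches of 10 Rockefeller females for 30 minutes. They should be 2–3 days old and not blood-fed.

6. Give them 10% dextrose after 4 hours, and score mortality at 24 hours.

7. Throw out runs with more than 20% control mortality. For 5–20%, use Abbott's formula, 100 × (treated % − control %) / (100 − control %).

8. Fit a dose-response curve and estimate the LC99.9, the dose that kills 99.9%.

If your species behaves like Anopheles stephensi, expect the area-matched treatment to kill fewer than 98% of Rockefeller females, which rules it out for diagnosing resistance. The first replacement to try is twice your tile LC99.9, labelled provisional because formal doses need multi-centre validation. Run the tyre-yard mosquitoes at that dose with 2000 ppm MERO.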